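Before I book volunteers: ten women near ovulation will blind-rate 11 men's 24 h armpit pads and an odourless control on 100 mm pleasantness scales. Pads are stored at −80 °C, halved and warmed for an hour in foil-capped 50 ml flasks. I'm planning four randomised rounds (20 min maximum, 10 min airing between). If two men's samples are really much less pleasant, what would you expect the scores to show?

The thing I'd wonder about is whether noses tire or pads fade over four rounds. Twelve flasks in up to 20 minutes allows roughly a minute and a half each, and adaptation to brief sniffs largely recovers over that interval and the ten-minute breaks. A pad worn for 24 hours also holds a reservoir of odorants that replenishes the headspace in a capped flask. Later rounds might smell slightly weaker, but randomising the order spreads any drift across donors. To hide a large difference, those two samples would have to become nearly undetectable early on, which is unlikely with this handling.

So I'd book the volunteers. Average each woman's four scores per sample and compare donors within raters, since women will use the line differently. You should see those two men scoring clearly below the other nine for most women and in all four rounds, with some scatter among the rest. The control should sit around neutral, with the two unpleasant samples well beneath it.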